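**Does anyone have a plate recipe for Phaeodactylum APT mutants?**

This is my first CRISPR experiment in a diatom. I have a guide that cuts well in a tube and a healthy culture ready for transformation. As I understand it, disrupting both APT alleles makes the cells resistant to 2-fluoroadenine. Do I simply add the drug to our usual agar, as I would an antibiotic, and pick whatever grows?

**Best answer**

Add adenine too. The recipe is half-salinity L1 agar, 10 µM 2-fluoroadenine and 5 µg/ml adenine (37 µM of the free base). The drug alone will select, but you can expect appreciably fewer mutants.

You might worry that adenine will rescue unedited cells, but selection remains tight at this dose. In fact, adenine itself is harmful to wild type, so keep it away from routine cultures. Why it helps cells that have lost the enzyme for salvaging it is an open question, and you should not assume it carries over to other algae or markers.

After transformation, wait about two days before exposing the cells to the drug. Spread the lot at different densities and expect colonies to take two weeks or longer. Restreak your picks and sequence both alleles.

The advantage has had little direct testing, so measure it once yourself. Put equal shares of one transformation on drug plates with and without adenine, then compare verified knockouts per plated cell. A sample transformed without guide should leave both kinds of plate empty.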